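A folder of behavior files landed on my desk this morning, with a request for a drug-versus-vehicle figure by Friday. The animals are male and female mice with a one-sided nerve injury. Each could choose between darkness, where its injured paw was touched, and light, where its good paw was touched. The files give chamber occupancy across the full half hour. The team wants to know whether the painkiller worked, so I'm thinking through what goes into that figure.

These numbers come from an initial liking for darkness plus whatever each mouse learns about being touched there. The painkiller is judged on the learned part, and totals won't reveal whether females lack it. Evidence that they sometimes do is thin, so I'll check ours. Within each sex, I need vehicle mice to gain light time between the first and last five minutes, judging by the average gain, its confidence interval and individual traces. Without that gain, I'll write "inconclusive" for that sex. A combined figure requires both to pass and look alike.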